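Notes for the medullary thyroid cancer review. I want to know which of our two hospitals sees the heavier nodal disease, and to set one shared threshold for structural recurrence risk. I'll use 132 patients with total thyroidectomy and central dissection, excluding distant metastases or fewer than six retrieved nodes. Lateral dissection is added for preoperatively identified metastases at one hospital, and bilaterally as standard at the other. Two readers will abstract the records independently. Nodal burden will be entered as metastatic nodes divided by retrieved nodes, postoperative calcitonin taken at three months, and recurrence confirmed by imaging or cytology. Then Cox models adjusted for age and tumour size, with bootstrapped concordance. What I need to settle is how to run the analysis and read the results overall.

The denominator of the node ratio depends on each hospital's surgical policy. Central dissection alone yields roughly 6 to 15 nodes, whereas adding both lateral compartments can bring the total to 50 or more, many of them negative when imaging was clear.

That difference is large enough to change the answer. A patient with four positive central nodes could score 4/10, or 0.40, at the selective hospital and 4/50, or 0.08, at the other. The selective hospital would tend to look worse with identical disease, and a shared cutoff would classify the same patient differently. The six-node minimum, duplicate abstraction and adjustment for age and tumour size do not correct this, and bootstrapping preserves the bias. Total positive counts are biased the other way, because routine lateral dissection finds occult metastases.

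I will therefore abstract nodes by compartment and compare hospitals on central positive counts and central ratios, since everyone had that dissection. Preoperatively evident lateral disease will be reported separately. Cox models will use central burden as a continuous variable, stratified by hospital, because wider surgery may itself lower three-month calcitonin and recurrence. With 132 patients, events will probably support only a few predictors.

I will not rank the hospitals or set a shared threshold using the overall ratio. Any central-compartment cutoff will be exploratory, with recurrence risk checked at each site and external validation required before clinical use.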